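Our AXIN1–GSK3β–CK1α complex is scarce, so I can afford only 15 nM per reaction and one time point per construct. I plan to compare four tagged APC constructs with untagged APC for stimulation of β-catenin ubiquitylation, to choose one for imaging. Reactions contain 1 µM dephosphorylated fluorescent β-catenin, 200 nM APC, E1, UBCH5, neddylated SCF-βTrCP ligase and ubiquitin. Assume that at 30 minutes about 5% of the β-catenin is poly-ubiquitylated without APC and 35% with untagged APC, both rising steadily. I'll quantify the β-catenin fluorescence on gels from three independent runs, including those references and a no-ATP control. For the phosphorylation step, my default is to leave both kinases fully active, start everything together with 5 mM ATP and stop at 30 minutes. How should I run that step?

The first consideration is whether 15 nM complex can support a useful measurement. At 30 minutes, 5% conversion is 50 nM β-catenin and 35% is 350 nM, corresponding to at least 3 and 23 substrate molecules per complex. The complex therefore turns over, and APC gives a sevenfold window.

A single time point is informative provided the reaction has not plateaued. Both references are still rising steadily, and 65% of the substrate remains unconverted with untagged APC. ATP depletion is negligible, since even a hundred ATP molecules per substrate would consume only 0.1 mM of the 5 mM supplied. APC is also in roughly thirteenfold excess over the complex in every comparison.

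The next issue is whether phosphorylation should be completed beforehand. That suits assays of the ligase alone, where phosphorylation merely prepares the substrate. Here, recruitment and phosphorylation of β-catenin are among the steps APC can stimulate and a tag could impair. Preincubation would let weak constructs catch up, potentially hiding the defect of interest. Restricting kinase activity would help only if the kinases were fast enough to make APC dispensable, which 5% versus 35% excludes.

A coupled reaction cannot identify which step a tag affects, and it may miss a small defect in a step that is not rate-limiting. However, the selection criterion is overall stimulation of ubiquitylation, which it measures directly. A construct with half the normal stimulation would give about 20% conversion, a difference that three independent runs with both references should resolve.

The default should therefore be run as planned: leave both kinases fully active, start everything together with 5 mM ATP, stop at 30 minutes and choose the tagged construct that most closely matches untagged APC.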